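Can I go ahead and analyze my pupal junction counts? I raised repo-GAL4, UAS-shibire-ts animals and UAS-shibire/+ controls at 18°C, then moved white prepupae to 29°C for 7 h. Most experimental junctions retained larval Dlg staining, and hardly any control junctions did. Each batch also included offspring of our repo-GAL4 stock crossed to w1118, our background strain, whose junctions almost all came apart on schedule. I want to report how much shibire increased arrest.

**Best answer:** The usual comparison is experimental animals against UAS-only controls, and its weakness is that it credits shibire with anything the driver stock does. That matters when repo-GAL4 arrests dismantling by itself. Your w1118 offspring carry the same driver, went through the same batches and dismantled normally, so your comparison is sound.

Subtract the control proportion of postsynaptic arrest from the experimental proportion. Use whichever control is higher, although here the choice will barely matter. For a 95% confidence interval, resample whole pupae within each genotype, recalculate the difference a few thousand times, and take the 2.5th and 97.5th percentiles. Show all three genotypes in the figure, and report any HRP scores separately, because presynaptic arrest can have a different baseline.

Provided developmental landmarks show no general delay, you can conclude that expressing shibire with this driver impairs dismantling. You have no reason to backcross or discount the effect. The number describes added arrest and does not measure what share of dismantling glia perform.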